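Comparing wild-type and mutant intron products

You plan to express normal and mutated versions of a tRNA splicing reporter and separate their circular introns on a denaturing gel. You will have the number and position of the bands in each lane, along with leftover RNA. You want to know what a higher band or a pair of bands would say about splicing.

Neither pattern establishes mis-splicing. In one aptamer-tagged fly leucine reporter, a helix mutation slows the circle without changing its junction, and samples with one detected junction run as doublets. The causes are unknown, with folding and modification only possibilities. The corresponding tyrosine reporter gives a single band, and other mutations may truly move a cut, so check your own constructs.

For a shifted band, first predict the circle with unchanged cuts, including any intron insertion. Reverse transcribe wild-type and mutant RNA, amplify across the junction with divergent primers, and sequence. Align each read to its own precursor and look for retained exon bases or missing intron bases.

For a doublet, test each band, since bulk sequencing may represent only one. Separate excision and sequencing is worth trying first, although nicked circles or carry-over can give matching reads without both bands being intact circles.

While waiting, describe only the migration. Then map any changed junction. Where junctions and predicted lengths agree, report a shift of unknown cause with no detected change in splice sites.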